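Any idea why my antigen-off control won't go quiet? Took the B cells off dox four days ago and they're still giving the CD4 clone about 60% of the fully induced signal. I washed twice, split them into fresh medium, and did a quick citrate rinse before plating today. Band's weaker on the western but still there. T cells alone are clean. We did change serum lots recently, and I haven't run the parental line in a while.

My best bet is leftover antigen. The band is still there, and a long-lived protein can keep feeding class II well beyond four days. A quick citrate rinse won't fix that, because brief washes tend to leave class II epitopes in place, and unfixed cells reload during coculture.

I would consider these causes, in order:

1. Old protein and peptide complexes are persisting. Keep the cells dividing and test at days 7, 10 and 14. If your induced signal is saturated, 60% could represent very little antigen, so titrate the B cells and run a peptide curve.
2. Transcription is still on. Dox lingers in cells and on plastic, the new serum may contain tetracyclines, or the promoter may leak. Wash three times, wash again a few hours later, and move to a new flask with tetracycline-tested serum.
3. The clone sees something else on the B cells, such as an alloantigen or an EBV antigen if they are transformed. This wouldn't explain the band, but clean T cells alone don't exclude it. If so, you need another host line or clone.

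The quickest way to separate these is one plate comparing parental, never-induced, day-four withdrawn and fully induced cells, with peptide-pulsed parentals as the positive control. Grow the never-induced cells for several days in both the new serum and the old or a tetracycline-free lot, and blot the same samples.

If parentals stimulate, the background is independent of your construct. If never-induced cells stimulate only in the new serum, blame the lot, while a construct-dependent signal in both sera means leak. If only the withdrawn and induced cells stimulate, it is carryover. Transgene RT-qPCR with a no-RT control then distinguishes the first two causes, since baseline mRNA means you are just waiting for protein to clear.

For now, use never-induced cells as your off control, provided they are quiet. If the line leaks, subclone it and screen with the T cells, which are more sensitive than your western.

If you need to clear existing epitopes, 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, can strip class II on lymphoblastoid lines. Neutralise, wash and fix at once (1% paraformaldehyde, ten minutes, then a glycine quench) to prevent reloading. For your line and epitope, check viability before fixing, that recognition falls to background, and that peptide pulsing restores it.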